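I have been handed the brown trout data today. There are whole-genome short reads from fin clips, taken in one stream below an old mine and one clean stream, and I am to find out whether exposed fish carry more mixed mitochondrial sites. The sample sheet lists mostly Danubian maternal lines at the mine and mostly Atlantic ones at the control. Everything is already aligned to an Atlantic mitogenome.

So my exposed fish are also the ones farthest from the reference. I should expect them to score higher even if the mine does nothing, and I cannot rely on depth, mapping quality or a 15% floor to stop that.

Before counting or dropping any fish, I will verify lineages on a coding-region tree and pick a complete, near-root mitogenome for each. I don't know the effect's size in trout, so I will run every fish against both separately, with identical settings. Only each fish's own-lineage counts will enter the stream comparison.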